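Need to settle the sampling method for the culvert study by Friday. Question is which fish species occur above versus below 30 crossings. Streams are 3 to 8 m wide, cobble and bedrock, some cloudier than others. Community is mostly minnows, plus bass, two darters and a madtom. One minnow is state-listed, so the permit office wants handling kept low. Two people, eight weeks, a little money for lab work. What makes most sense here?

I'd use eDNA metabarcoding, which needs no handling, tolerates cloudy water and catches species that seines miss in cobble.

1. Get a quote before Friday for about 210 samples, and confirm the lab's references distinguish your minnows and darters.
2. Filter three 1 to 2 liter replicates per side, plus a blank per crossing. Sample downstream first at base flow, and bring spare filters for clogging.
3. Collect upstream samples well above the culvert's backwater.
4. Verify key results, because DNA drifting down can mimic presence below. Snorkel twice for bass and minnows you can identify underwater, wherever visibility exceeds about 1 m. Even then haze is no reason to seine, since it hurts small seines too. Seine briefly for darters, the madtom and murkier sites.

If that's too expensive, pool each side's replicates. If it's still unaffordable, or you need firm downstream records, use single-pass backpack electrofishing over about 35 stream widths, with permit approval, and snorkel the listed minnow's sites where visibility allows, checking first that you can spot it at a known site.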